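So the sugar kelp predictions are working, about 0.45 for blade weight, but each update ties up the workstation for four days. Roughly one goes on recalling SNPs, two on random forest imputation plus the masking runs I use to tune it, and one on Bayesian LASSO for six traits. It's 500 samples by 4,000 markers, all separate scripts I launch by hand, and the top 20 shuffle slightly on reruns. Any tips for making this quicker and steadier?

Drop the masking runs and switch to EM imputation and GBLUP, which should cut three of those days to under an hour. At 500 by 4,000, rrBLUP's A.mat takes minutes with its EM option, and mixed.solve takes seconds per trait, usually with much the same accuracy. Both are deterministic, whereas random forests and MCMC are the likely source of your shuffling. Masking only measures genotype recovery, and the imputer that recovers calls best doesn't always predict traits best.

Compare old and new once on identical cross-validation folds for all six traits, with mean imputation as a baseline, and take the fastest that loses no more than about 0.02. Means usually suffice up to about 20% missing per marker. With heavy gaps they blur relationships, so EM or forests can predict better even when masked R² is near zero. If EM costs you accuracy, keep the forest with a fixed seed, 100 trees and at most ten passes. If a trait really favours Bayesian LASSO, keep it for that trait, with a fixed seed and a chain long enough that independent runs agree.

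For the remaining day, freeze the reference and SNP list, and call only new samples at those sites. Redo discovery annually or when you bring in new populations. Then chain the scripts in Snakemake or targets with pinned software versions, so one command reruns only what changed and new phenotypes never trigger SNP calling.

A little movement in the top 20 is harmless, since those candidates are probably near ties. A repeatable ranking won't make them any more distinct, so settle close calls on relatedness.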